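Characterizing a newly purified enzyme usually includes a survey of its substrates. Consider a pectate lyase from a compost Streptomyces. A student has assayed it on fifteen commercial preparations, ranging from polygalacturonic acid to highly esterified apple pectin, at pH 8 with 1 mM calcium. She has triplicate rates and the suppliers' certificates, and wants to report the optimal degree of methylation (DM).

A plot of rate against certified DM credits methylation with every difference between products. Yet many lyases run faster on shorter chains, and size can be the stronger predictor. Its influence must be estimated for each enzyme.

Begin by determining apparent number-average molecular weight (Mn) by size-exclusion chromatography against pullulan. Assay galacturonic acid (GalA), then the methanol and acetate released by saponification. Their molar percentages relative to GalA give DM and acetylation (DA). Convert each predictor to z = (value − mean)/SD and fit:

rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA

Compare the size and methylation terms. Confirm that DM and Mn are not strongly correlated, and repeat the fit without each preparation. The triplicates still represent only fifteen substrates.

Concentration also matters, because methylation may alter Km tenfold while changing Vmax much less. An optimum seen in dilute solution can then fade or reverse near saturation. Obtain Michaelis–Menten curves from 0.01 to 2 mg/mL for three preparations of similarly high Mn, near 0, 55 and 80% DM. Report an optimum, with its assay concentration, only if it survives size adjustment and agrees with Km and Vmax/Km.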